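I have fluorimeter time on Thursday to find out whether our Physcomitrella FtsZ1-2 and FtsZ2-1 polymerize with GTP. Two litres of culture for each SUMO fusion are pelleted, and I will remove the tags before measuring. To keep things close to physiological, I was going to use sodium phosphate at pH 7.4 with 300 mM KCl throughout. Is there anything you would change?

Yes, replace the buffer. Near-neutral pH and high salt both make these isoforms precipitate, and sodium inhibits them, so physiological reasoning will mislead you.

Stay alkaline from the moment you break the cells, starting at pH 9.5. For Thursday, prepare 37.5 mM glycine-KOH pH 10 containing 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Watch 7.5 µM cleaved protein at 350 nm and 25 °C after adding 5 mM GTP. Supporting evidence is sparse, so try an aliquot first and look for filaments by electron microscopy, with and without GTP.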